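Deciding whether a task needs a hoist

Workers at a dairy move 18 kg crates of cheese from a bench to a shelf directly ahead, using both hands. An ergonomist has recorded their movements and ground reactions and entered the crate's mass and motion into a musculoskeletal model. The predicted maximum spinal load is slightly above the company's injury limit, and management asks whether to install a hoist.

Verify that maximum before deciding. Mass-based hand forces ignore lingering support from bench or shelf, so peaks in the first and last quarters of handling can be up to about 25% high and shifted towards the transfers. Distrust them if the greatest vertical pelvis residual, the model's artificial balancing force, exceeds 5% of peak net external force, even when averages pass. Before applying the limit, repeat the task with six-axis handles, replacing crate mass with measured loads. Evidence across laboratories conflicts, so measure your own discrepancy instead of discounting the prediction.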